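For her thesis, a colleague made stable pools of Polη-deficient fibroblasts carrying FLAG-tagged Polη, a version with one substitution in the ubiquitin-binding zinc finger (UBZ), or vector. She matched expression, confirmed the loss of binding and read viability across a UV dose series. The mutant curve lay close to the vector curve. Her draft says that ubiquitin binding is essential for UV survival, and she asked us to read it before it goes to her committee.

Writing "essential" could blame lost binding for harm done by the altered domain itself. UBZ point mutants can be scarce on chromatin, whereas nuclear-targeted Polη with no UBZ gets there and rescues considerably. Neither of her controls would reveal this.

She should add residues 1–511 with a C-terminal nuclear localization signal. Because this fragment also lacks the PCNA-binding box PIP2, its proper comparator is a full-length PIP2 mutant. For every pool, irradiated and unirradiated, she should remove soluble protein with mild detergent and blot what micrococcal nuclease releases from the pellet.

If her mutant is depleted from chromatin and protects less than the fragment, that gap cannot be assigned to ubiquitin binding, which both have lost. She should then report the fragment's shortfall against the PIP2 mutant, expecting a partial contribution. The estimate is approximate, since RAD18-binding, REV1-binding and regulatory sites are removed too.

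Finally, the PIP boxes can mask a UBZ role. She should mutate PIP1 and PIP3 in both new constructs and see whether the fragment rescues worse.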